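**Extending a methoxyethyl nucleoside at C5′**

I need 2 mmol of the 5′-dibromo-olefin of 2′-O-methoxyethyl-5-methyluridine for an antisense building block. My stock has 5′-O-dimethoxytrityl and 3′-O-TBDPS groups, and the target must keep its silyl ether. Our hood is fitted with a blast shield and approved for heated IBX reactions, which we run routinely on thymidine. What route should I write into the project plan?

**Best answer**

Hot IBX is what most readers will flag, but you already have the shielding and procedures for it.

Your compound matches a familiar substrate at one end and differs at the other. Whether a group needs protection depends partly on what the rest of the molecule holds it next to, so having the same group does not guarantee the same immunity from internal reactions.

Although your base is thymine, your sugar resembles that of 2′-O-methyluridine. Left unprotected, that nucleoside goes largely to a polar dead end during oxidation and olefination, possibly because its pucker lets the base meet the aldehyde. I suspect you could lose your stock similarly, but your compound needs its own test.

Try N3 benzoylation, which brings the methoxy uridine to about 50–55% over those steps. Treat a small tritylated portion with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine, detritylate, and verify loss of the imide NH. Take it through IBX and CBr₄/PPh₃ beside an unbenzoylated sample. If the suspicion is right, the protected one should give clearly more olefin. Calculate your main batch from the better pilot's yield.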